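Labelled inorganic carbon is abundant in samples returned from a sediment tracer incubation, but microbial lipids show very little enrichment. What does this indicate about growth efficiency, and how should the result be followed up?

It suggests low growth efficiency, with most of the processed tracer respired, which is common in energy-limited or anoxic sediments. However, lipids are only a small part of biomass, and a large unlabelled pool can hide substantial uptake. I would follow up in this order:

1. Convert enrichments to amounts of excess ¹³C. Scale lipids to biomass using a range of conversion factors, as phospholipid fatty acids hold only a few percent of cell carbon. Efficiency is biomass ¹³C divided by the sum of biomass and respired ¹³C, including headspace CO₂.

2. Check time-zero samples, killed controls and the tracer stock. Label in freshly spiked sterile water suggests contaminated stock, while label appearing only after storage suggests failed preservation. Even heavy doses of mercuric chloride may leave cells respiring leftover tracer, which autoclaved controls cannot reveal. Either problem makes efficiency look too low, so replace the stock or filter and measure promptly.

3. Look for label in amino acids or rinsed, decarbonated sediment, because cells can make protein and storage compounds with little new membrane. Use killed controls to correct for sorption, and remember that fatty acid analysis misses archaea.

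4. Repeat with four or five time points in triplicate and close the label budget, since long incubations recycle biomass carbon into CO₂. Freeze an unpoisoned aliquot at each point to measure the remaining tracer, and reject vials with more labelled inorganic carbon than tracer loss can explain.

If the controls and budget hold up and incorporation stays small, report low efficiency for that substrate and incubation period.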